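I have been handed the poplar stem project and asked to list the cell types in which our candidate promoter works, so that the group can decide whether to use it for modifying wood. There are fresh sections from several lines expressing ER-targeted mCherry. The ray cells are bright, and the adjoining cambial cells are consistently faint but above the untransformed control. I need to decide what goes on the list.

Normally I would count everything above background, but that could include cells that merely receive protein. This construct can also produce free mCherry, which crosses plasmodesmata, in every line alike. I will take thin confocal sections through the faint cells' nuclei, exposing for those cells. A network around a dark nucleus supports expression. A filled nucleus and cytoplasm, fading away from ER-labeled rays, suggests import, though weak expression remains possible. The evidence comes from Arabidopsis, so I will check poplar with ER-targeted CFP under the same promoter.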